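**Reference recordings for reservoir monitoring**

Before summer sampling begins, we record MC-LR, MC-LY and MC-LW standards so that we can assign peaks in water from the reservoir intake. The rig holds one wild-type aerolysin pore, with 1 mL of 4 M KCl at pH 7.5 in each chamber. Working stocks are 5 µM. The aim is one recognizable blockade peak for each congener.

Keep standards at tens of nanomolar, because aerolysin catches them readily and releases them slowly.

1. In separate runs, add 10 µL of MC-LR stock (50 nM), or at most 5 µL of MC-LY or MC-LW (25 nM), to cis. Overloading creates two-level blockades that often persist and spoil identification.
2. Apply 160 mV throughout, since the hydrophobic congeners leave too slowly at 100 mV.
3. Examine the current before topping up, because occupied pores also give low counts. These doses are provisional, so dilute whenever blockades step or stick. Otherwise, extend the run.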